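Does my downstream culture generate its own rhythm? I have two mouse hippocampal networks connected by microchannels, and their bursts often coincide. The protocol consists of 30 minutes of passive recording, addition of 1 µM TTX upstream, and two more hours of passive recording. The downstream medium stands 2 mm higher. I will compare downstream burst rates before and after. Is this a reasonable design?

Spontaneous downstream bursts come from local circuitry plus whatever input arrives through the channels, and TTX removes that input. It causes trouble when you stimulate the channel axons, since it may reach and disable them. That experiment calls for upstream glutamate antagonists. Your recordings are entirely passive, so those axons need not stay excitable.

Go ahead with TTX. Maintain the height difference, drop the first 20 minutes after dosing, and confirm that the upstream electrodes are silent. Then compare the change in burst rate with that after a sham medium exchange.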